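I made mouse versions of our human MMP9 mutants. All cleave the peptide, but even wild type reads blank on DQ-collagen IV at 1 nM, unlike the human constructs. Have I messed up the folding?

Probably not. The likeliest cause is a species difference: at 1 nM, active mouse MMP9 can read blank on DQ collagen IV while human MMP9 digests it. The reagent is human collagen, but whether that mismatch matters or the mouse enzyme is simply weaker on collagen IV is unknown. Your peptide cleavage already shows that the catalytic domain can fold.

To check, compare mouse and human wild type on the peptide and on DQ gelatin at about 10 µg/mL. If the mouse peptide rate is much lower, you may simply have less active enzyme. Check activation by gel, optimize the APMA time separately for mouse, and match active concentrations by TIMP-1 titration.

If gelatin cleavage is good, the fibronectin repeats that bind it are probably folded too, so compare the mutants on gelatin or peptide. If you need collagen IV, try mouse enzyme at 10, 30 and 100 nM, though more may not help. Read for several hours or overnight in a sealed plate at 37 °C, with human enzyme and substrate-only controls.

If peptide activity is normal but gelatin activity is poor, check that the construct includes those repeats and matches the human boundaries. Only then would I suspect their disulfides, particularly in protein refolded from E. coli.

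Commercial mouse MMP9 run alongside is the best tiebreaker. If it also cleaves gelatin but is blank on collagen IV, your preparation isn't to blame, and I'd report the difference as specific to this substrate and these conditions.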